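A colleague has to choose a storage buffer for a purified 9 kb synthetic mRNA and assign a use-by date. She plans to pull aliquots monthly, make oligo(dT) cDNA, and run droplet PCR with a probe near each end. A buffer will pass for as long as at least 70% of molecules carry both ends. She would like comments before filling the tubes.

This plan could fail every buffer on day zero. At this length, oligo(dT)-primed cDNA can understate intact RNA by half or more, so the expiry date would reflect the assay as well as storage. Switching to random hexamers won't rescue it.

The main change is to use one-step RT-ddPCR, which copies the RNA inside the droplets and can come close to electrophoresis on such material. She should also remove chance pairings. If a and b are the fractions of droplets negative for each end, and e is the fraction negative for both, linked molecules per droplet equal ln[e/(ab)]. Dividing by the average of −ln(a) and −ln(b) gives the intact share.

Performance isn't consistent across laboratories, so she should first run replicates of fresh, nearly intact mRNA, well under 20% positive droplets, alongside a no-reverse-transcriptase control. A large shortfall against electrophoresis calls for rechecking that RNA, then altering workflow or priming and repeating. She should start the storage clock when the two agree.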